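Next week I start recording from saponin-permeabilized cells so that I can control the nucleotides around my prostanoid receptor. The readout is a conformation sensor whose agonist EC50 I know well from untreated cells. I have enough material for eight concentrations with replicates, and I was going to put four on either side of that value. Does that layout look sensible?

A sensor curve arises as agonist binds and changes receptor shape, so its midpoint follows affinity. Permeabilization often lowers prostanoid receptor affinity, even in matched buffer, so your layout could stop short of saturation.

Expect an EC50 five to ten times higher with saponin, or 10 to 30 times higher if you later use membranes. If solubility allows, dose at 0.3, 1, 3, 10, 30, 100, 300 and 1,000 times your known value. Not every laboratory sees this loss, so check with untreated cells alongside, and normalize only once both curves level off.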